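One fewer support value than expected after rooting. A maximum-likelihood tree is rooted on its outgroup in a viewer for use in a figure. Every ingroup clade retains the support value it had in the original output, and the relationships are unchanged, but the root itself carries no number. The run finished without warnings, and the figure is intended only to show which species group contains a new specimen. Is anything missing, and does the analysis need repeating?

Nothing is missing, and the analysis does not need repeating. Standard maximum-likelihood trees are unrooted, and each support value belongs to a branch that splits the taxa into two sets. Rooting adds a node along an existing branch without creating a new split, so there is nothing extra to measure.

The two branches leaving the root represent the same split. With several outgroup taxa, the viewer may show its value on one side or both. With a single outgroup, the root falls on a terminal branch, which has no support value because it occurs in every possible tree.

For your figure, the number that matters is on the branch uniting the new specimen with its species group. Leave the root unlabelled, and use the caption to name the outgroup, the support method and the number of replicates.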